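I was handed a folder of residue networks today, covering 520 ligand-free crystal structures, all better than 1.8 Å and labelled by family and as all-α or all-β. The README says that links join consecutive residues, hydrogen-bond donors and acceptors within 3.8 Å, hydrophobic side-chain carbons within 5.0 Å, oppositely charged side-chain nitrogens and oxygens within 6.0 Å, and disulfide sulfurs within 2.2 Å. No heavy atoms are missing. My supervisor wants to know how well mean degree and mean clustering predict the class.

Do I need to rebuild anything first? These two averages lose their power when links come from a generous distance rule, such as any Cα pair within 7 to 8.5 Å. Triangles then form in sheets as well as helices, and the classes merge. Linking every heavy-atom contact fails too. With files like those, I would scan Cα cutoffs, looking closely around 5.5 Å, before passing judgement on the averages.

The README describes something else, though. Apart from the chain itself, every link is a specific chemical interaction, so mere proximity isn't filling these graphs with triangles. The setting that matters most, the hydrogen-bond distance, sits comfortably inside its usable range of roughly 3.4 to 5.0 Å. I'll use the networks as supplied and do the ordinary analysis.

1. I'll load each as an unweighted graph, counting a residue pair once even if it interacts in several ways.
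2. I'll compute mean degree as 2E/N, for E links and N residues.
3. For each residue with d neighbours and t links among them, I'll compute 2t/[d(d−1)], using zero when d is below two. Averaging over residues gives mean clustering.
4. I'll set aside whole families for testing, so that close relatives can't flatter the score.
5. I'll fit one logistic regression on the two averages, using the remaining families.
6. I'll report test accuracy separately for each class, alongside a scatter plot and the linking rules.

I expect the helical proteins to sit higher on both axes, though the plot will have to confirm that. The held-out accuracies can be taken at face value as the answer for these networks. My summary will say that they apply to these two classes only, since proteins mixing helices and sheets would overlap both.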